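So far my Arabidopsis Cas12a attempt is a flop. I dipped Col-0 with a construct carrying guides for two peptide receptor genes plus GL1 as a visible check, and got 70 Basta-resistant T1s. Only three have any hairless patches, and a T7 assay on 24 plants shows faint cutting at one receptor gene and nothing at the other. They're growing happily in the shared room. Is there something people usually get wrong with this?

The usual culprit is temperature. Cas12a is sluggish at the 20 to 22°C of most Arabidopsis rooms, which fits weak editing at all three targets. In order, I'd consider these:

1. The plants are too cool. Give young seedlings four cycles of about 30 hours at 37°C and 42 hours at 22°C, keeping them watered, or grow them at 28°C for two weeks.
2. The nuclease is weak or poorly expressed. If rebuilding, use intron-containing ttLbCas12a (D156R) under RPS5A or UBQ10, since 35S gives poor heritable editing.
3. The guides are poor. Check for TTTV PAMs, repeats matching your nuclease, and T runs if you use U6. Try two guides per gene.

For the quickest test, collect seed from the three patchy plants and several others, and split resistant T2 seedlings between heat and normal conditions. More hairless new leaves after heat points to temperature, no change points to the construct, and good GL1 editing with an untouched receptor points to that guide. If your T1s haven't bolted, heat some now.

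Genotype by amplicon or Sanger sequencing, because T7 underestimates editing and misses homozygous mutants. Favour fully hairless plants, which are likelier to carry the other edits, and confirm inheritance in transgene-free offspring.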